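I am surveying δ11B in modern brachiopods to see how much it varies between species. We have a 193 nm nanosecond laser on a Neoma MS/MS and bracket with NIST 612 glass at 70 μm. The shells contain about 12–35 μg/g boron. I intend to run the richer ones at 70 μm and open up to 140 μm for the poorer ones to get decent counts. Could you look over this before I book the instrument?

Use one diameter for every shell and the glass. On this setup, carbonate δ11B rises when the sample beam exceeds the standard's, although older instruments and plasma-loading models suggest a fall. Your boron-poor shells could read high and mimic a species difference.

1. Try 80 μm, 4.5 J/cm² and 12 Hz on the poorest shell. About 40 mV of 11B on 10^11 Ω amplifiers usually gives precision better than 1‰.
2. Give the glass the same fluence, repetition rate, mode and diameter, within 10 μm. If you need wider spots, widen both and recheck accuracy. Keep them equal even if shell ablates faster, because matching diameter works better than matching ablated mass.
3. Run secondary carbonates spanning your shells' textures and B/Ca. Measured minus accepted δ11B should lie within combined uncertainty, without trends against signal or B/Ca.
4. Clean the skimmer cone between sessions, since deposits add bias.

Evidence for the rise is limited, and its slope varies with material, so avoid a blanket correction. To see it locally, hold the glass beam fixed and measure a homogeneous carbonate in triplicate at smaller, equal and larger diameters.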